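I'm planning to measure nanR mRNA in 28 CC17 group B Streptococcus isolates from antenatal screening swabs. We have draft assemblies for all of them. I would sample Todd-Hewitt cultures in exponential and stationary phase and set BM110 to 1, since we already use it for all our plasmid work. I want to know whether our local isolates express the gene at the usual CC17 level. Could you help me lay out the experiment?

The most useful change is to make COH1 your calibrator. BM110 is good for plasmid work because it lacks SagCOH1II, a restriction-modification system found in about 90% of CC17 isolates, COH1 included. That system also methylates a site just upstream of the nanR start codon and raises the gene's mRNA. BM110 is consequently low in both of your growth phases. Against it, a perfectly ordinary collection would seem to have a local excess of nanR expression.

Here is the order I would work in.

1. Search all 28 assemblies, and those of your reference strains, for SagCOH1II. Use COH1 as the positive control, and settle any doubtful hits by PCR. If your collection resembles the lineage, expect around 25 carriers.

2. Confirm that the system is active. Digest genomic DNA with Cfr13I for 1 h at 37°C and run it beside undigested DNA. DNA methylated by SagCOH1II stays intact. Include BM110, whose DNA is cut, to show that the enzyme works.

3. Grow independent cultures of the isolates, COH1 and BM110 in the same batch of broth. Match OD600 across strains at each harvest.

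4. Measure nanR and gyrA, and calculate ΔCt = Ct(nanR) − Ct(gyrA) for every culture.

5. Within each phase, subtract the mean COH1 ΔCt to get ΔΔCt. With both assays near 100% efficiency, relative expression is 2^−ΔΔCt.

6. Plot carriers and noncarriers as separate groups and compare them. Expect the noncarriers to sit lower. A low value in one of those isolates already has an explanation, whereas a carrier far from the other carriers deserves a closer look.

Keep BM110 on the plates as your example of a noncarrier, and answer your question about the usual CC17 level by comparing your carriers with COH1.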